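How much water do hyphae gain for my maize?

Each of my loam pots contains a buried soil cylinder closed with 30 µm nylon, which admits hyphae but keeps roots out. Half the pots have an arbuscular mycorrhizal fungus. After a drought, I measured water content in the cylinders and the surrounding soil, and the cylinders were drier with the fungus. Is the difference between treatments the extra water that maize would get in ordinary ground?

Measure how much the mesh restricts flow in fungus-free loam before you extrapolate. Even with soil packed against both faces, mesh can act like a partial air gap as loam dries. Control cylinders then retain water that would have moved toward roots in ordinary ground, inflating your difference.

1. Pack replicate 5 cm tall cores at your pots' bulk density, half with horizontal mesh at mid-height.
2. Saturate them, and insert tensiometers 1.25 cm above and below the middle.
3. Let the tops evaporate, logging potentials and weighing twice daily. A larger potential difference with mesh at similar flux reveals a barrier.
4. Convert each pot's surrounding water content to potential with your retention curve. Taking that as the upper reading, look up the lower readings with and without mesh, and convert both back to water contents. Flag anything beyond the tensiometers' range.
5. Compare your cylinders with both predictions, allowing for replicate scatter, distance and drying rate.

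Controls should match the mesh prediction. If colonized cylinders match the no-mesh prediction, restored flow is explanation enough. Only further drying suggests an additional benefit.

The evidence covers few soils, and hyphal bridging is inferred. If mesh changes nothing across your drying range, skip the correction.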